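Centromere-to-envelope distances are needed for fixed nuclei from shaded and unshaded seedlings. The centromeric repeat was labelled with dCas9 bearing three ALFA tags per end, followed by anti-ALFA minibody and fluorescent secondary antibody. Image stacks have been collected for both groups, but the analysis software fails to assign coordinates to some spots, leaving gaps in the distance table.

The usual response is to lower the detection threshold, but that admits noise as false centromeres and distorts the distances. Brighten the spots instead by restaining with dCas9 carrying six ALFA tags per end. Two-layer antibody signal scales almost proportionally from three to twelve total tags, so expect about double. Short linkers give no measurable boost, and twelve tags per end weakens labelling while increasing background. Evidence is limited to one plant repeat, so compare both proteins at equal concentration, with a no-guide control, before remeasuring both groups.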